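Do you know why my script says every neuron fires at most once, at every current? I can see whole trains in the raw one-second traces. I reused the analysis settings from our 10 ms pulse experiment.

Your script is probably still searching only the 10 ms window from the old experiment, which leaves room for about one spike. Set the window to run from stimulus onset to offset, ideally read from the command waveform. Check the units too, since one second at 20 kHz is 20,000 samples.

To confirm it, plot a sweep containing a train, with the search window shaded and detected spikes marked. If the window already covers the whole step, look at the minimum spacing between peaks, which may have been set very long to prevent double counting. About 2 to 3 ms usually works. Then check whether the code keeps only the first detection, or stores whether any spike occurred instead of how many.

If those are fine, the height or slope criterion may be rejecting later spikes, which are often smaller and slower. Try a peak height of -10 mV with a prominence of 20 mV, and adjust against your traces. A threshold crossing detector can also stick after one spike if the voltage never returns below its reset level, so raise that level or use a peak finder such as SciPy's find_peaks.

Before rerunning everything, compare against hand counts on ten varied sweeps. Recalculate rheobase as well, because a short window would have missed late first spikes.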